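When a human mitochondrial genome is assembled from six overlapping PCR fragments of about 3 kb, one fragment sometimes conflicts with the haplogroup of the rest. The natural response is to repeat that fragment and, if its variants reproduce, accept them as private mutations. Usually the odd fragment is indeed wrong, and replacing it corrects the conflict. But it can be the only one that matches the stock DNA. Its variants then reproduce, while resequencing changes the other five fragments and the haplogroup, even when the assembly looked almost perfect apart from two anomalies.

Such a mosaic is a laboratory artifact in which the majority fragments come from different DNA. Confusion with another sample in the series is the likely source, but it isn't proven.

Scoring the conflicts works for finding mosaics. Identify two lineages that together explain the variants, and map extra and missing variants to fragments. Give 3 to most coding transversions and indels, 2 to ordinary coding transitions and spacer indels, 1 to most coding hotspots and ordinary control-region changes, 0.5 to control-region hotspots, and 0 to unstable control-region repeat lengths. Excluding private variants, total the conflicts against each lineage and take the smaller sum. A score of 6 or more strongly indicates a mosaic, although sequencing artifacts can also reach it. A genome with a misleading majority can score below 6, so consider investigating from 3, a cutoff whose false-alarm rate isn't established.

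How often the majority misleads isn't established either. Mosaics also arise with amplicons of 0.5 to 1 kb, where they are harder to detect, and exchanges between closely related samples may leave few conflicts. Don't assume that other sequencing platforms or nonhuman mtDNA are safe.

To check a suspect genome, first compare raw reads where the odd fragment overlaps its neighbors, since disagreement at lineage markers points to different templates. Then re-amplify and sequence the entire odd fragment from stock DNA, with a blank, including the overlaps, which can expose a wrong neighbor. Overlaps may lack markers, so also retest one informative majority segment from the stock.

When the odd fragment reproduces, don't treat that as validating the rest of the assembly. If fresh reads contradict the majority, resequence the whole genome before assigning a haplogroup.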